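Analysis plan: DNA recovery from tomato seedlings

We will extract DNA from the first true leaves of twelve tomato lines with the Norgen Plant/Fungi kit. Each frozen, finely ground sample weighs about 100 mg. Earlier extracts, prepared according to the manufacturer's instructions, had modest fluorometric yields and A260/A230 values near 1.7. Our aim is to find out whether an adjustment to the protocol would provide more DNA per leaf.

This kit sends a CTAB lysate of young eudicot crop leaves onto silica, a combination in which 65°C lysis can reduce recovery. Heat may release contaminants that impair binding, so we will test omitting it before considering longer heating.

We will halve each powder by mass and lyse for ten minutes at either 25°C or 65°C, changing nothing else. Fold change will be exp(mean(ln(unheated yield / heated yield))), accompanied by a Wilcoxon signed-rank test. We anticipate roughly 1.5-fold more DNA and better A260/A230, although the supporting evidence is limited.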